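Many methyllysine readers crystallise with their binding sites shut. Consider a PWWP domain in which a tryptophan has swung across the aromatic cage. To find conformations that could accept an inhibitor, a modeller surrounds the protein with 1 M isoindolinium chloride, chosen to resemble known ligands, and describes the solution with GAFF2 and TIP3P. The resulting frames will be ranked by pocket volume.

Such a ranking can miss open states if the probes spend their time stacked together. Like charges do not guarantee separation, probably in part because counterions screen them strongly.

First inspect a trial run for lasting clusters and a pronounced ring-centre radial distribution peak between 3.5 and 6 Å. If these appear, attach a chargeless dummy site at the aromatic centroid. Let pairs of sites interact through U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], where ε is 0.0001 kcal/mol and Rmin is 12 Å (Rmin/2 = 6 Å in Amber). This creates a wall at stacking distances with almost no attraction beyond it. Set all Lennard-Jones terms between the site and other atom types to zero, so that water and protein are not repelled.

Rank frames only after mixing, once the peak has gone and the distribution flattens near unity. The evidence for this remedy is narrow, so repeat that test for each new probe. The repulsion may also prevent multiple occupancy of a pocket, and the simulated stacking need not reflect real solutions.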